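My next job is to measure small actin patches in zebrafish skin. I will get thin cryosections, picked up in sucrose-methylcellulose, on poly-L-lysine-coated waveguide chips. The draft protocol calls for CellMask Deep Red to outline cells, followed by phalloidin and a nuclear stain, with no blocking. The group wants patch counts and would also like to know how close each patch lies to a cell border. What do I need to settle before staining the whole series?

I need to know whether my stains create dots of their own. In Tokuyasu sections of tissues such as placenta and kidney on these chips, CellMask followed by phalloidin can give dense bright surface spots that phalloidin alone does not. The cause is unknown. For fish skin this is a risk to check, because simply following the draft could have me counting deposits as patches.

First I will remove the cryoprotectant, starting with three 10-minute PBS washes at 37 °C and adjusting the temperature if my sample needs it. I will put neighboring sections in separate wells and stain them with phalloidin alone, CellMask alone and both. Then I will image every channel with identical settings, at low and high magnification, on tissue and on bare chip.

Spots with a single stain would point to its own aggregation, sticking or bleed-through. If no spots appear, I can co-stain. If they need both stains and stay off the tissue, I can mask them. If they overlap tissue, excluding them could discard real patches, so I will first try adjacent sections on separate chips and give up the fine distances to cell borders.

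For clean actin images, I will follow the cryoprotectant washes with Phalloidin-Atto565 at 1:100 in PBS for 15 minutes and two 5-minute PBS washes. Sytox Green follows at 1:500 for 10 minutes, with the same two washes.

Swapping Atto565 and Atto647N, or CellMask Deep Red and Orange, is no remedy. Blocking and reversing the order are unproven. I can bleach the membrane dye before recording if that improves contrast against its separate background, but I cannot count on it to remove spots.

I will run the three wells first. If there is too little tissue for that, I will omit CellMask and report counts only.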